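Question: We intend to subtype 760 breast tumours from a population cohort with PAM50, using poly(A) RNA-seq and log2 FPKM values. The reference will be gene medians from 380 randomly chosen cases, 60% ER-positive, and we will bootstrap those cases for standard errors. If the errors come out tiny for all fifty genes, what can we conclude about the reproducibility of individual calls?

Best answer: Your precision estimate comes from inside one setup, and you never watch the final answer under another. That invites overconfidence. A crop spectrometer can give tight replicates while one with different optics gives offset readings, possibly from stray light and dark signal. Your subset is the single instrument here, and tiny errors would tempt you to declare borderline calls secure.

You could conclude only that the medians are precise. Many tumours are so nearly tied between centroids that slight shifts flip them, and large ER-matched references disagree on about 5% of calls. To reach about 1%, group all 760 by preliminary subtype, compute gene means per group, and average the groups equally. Centre the original log2 values on that and reclassify. Report pairwise agreement across ten complete runs from different subsets.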